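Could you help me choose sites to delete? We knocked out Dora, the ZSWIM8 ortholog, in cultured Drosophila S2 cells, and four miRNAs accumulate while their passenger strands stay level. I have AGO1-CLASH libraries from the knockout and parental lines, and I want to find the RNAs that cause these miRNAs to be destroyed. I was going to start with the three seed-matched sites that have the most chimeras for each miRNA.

Go ahead with that order. Counts predict triggers poorly in mammals, where you would filter on pairing and conservation, then rank by the binding energy of the miRNA's 3′ region. You have cultured fly cells, where triggers are often the most abundant chimeras and sometimes need little 3′ pairing, so those filters could discard a real one.

Delete your top three sites separately, and look for a Dora-dependent rise in the miRNA without a rise in its passenger. Results vary between labs, so first check that known fly triggers rank high in your libraries.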